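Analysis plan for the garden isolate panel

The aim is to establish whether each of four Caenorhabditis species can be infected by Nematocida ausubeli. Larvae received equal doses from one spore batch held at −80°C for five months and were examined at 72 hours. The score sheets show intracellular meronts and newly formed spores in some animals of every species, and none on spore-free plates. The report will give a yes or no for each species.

We will report all four species as susceptible, using the existing data. Frozen stock is a concern when a species appears uninfected, since stored spores may fail in a marginal host while still infecting a permissive control. Here every species was infected, so there is no negative for storage to explain. Weakened spores cannot create a false infection, and the clean spore-free plates argue against contamination. No repeat with fresh spores is needed. We will tabulate infected and total counts for each species, alongside the dose and storage history.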